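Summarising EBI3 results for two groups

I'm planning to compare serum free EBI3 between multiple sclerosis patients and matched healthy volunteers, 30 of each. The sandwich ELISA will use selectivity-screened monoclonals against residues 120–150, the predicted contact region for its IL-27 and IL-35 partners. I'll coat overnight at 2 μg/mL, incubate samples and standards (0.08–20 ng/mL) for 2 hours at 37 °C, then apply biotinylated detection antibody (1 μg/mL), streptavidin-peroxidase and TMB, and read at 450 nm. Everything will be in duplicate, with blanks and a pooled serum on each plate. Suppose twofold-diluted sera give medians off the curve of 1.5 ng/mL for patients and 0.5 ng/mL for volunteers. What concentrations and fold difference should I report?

The detail that stands out is that your antibodies target the predicted contact region. When EBI3 is paired with p28 in IL-27 or p35 in IL-35, that surface should be covered, so the assay should largely miss partnered EBI3. That would matter if you wanted total EBI3, but you want the free form, and selectivity-screened antibodies against this region suit that purpose. Residues 120–150 are a tight space for two antibodies, but a pair that blocked each other would also fail on the standards. A working standard curve settles that point.

Both readings lie comfortably within your 0.08–20 ng/mL range, so you only need to multiply by two for the dilution.

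**Report median serum free EBI3 as 3.0 ng/mL in patients and 1.0 ng/mL in healthy volunteers, a threefold higher median in patients.** The absolute difference between the medians is 2.0 ng/mL. The fold difference is the same before and after correction because both groups were diluted equally.

For the full summary, average each person's duplicates, apply the dilution factor, and give each group's median and interquartile range with n = 30. Plot the individual values, and add a bootstrap 95% confidence interval for the ratio of medians. Use a Wilcoxon signed-rank test if volunteers were matched individually to patients, keeping pairs together in the bootstrap, or a Mann–Whitney test if the groups were matched only overall. The medians alone cannot tell you the statistical significance. Give the duplicate variation and the between-plate variation of the pooled serum as your measures of precision.

A suitable results sentence would be: "Median serum free EBI3 was threefold higher in patients with multiple sclerosis than in matched healthy volunteers (3.0 versus 1.0 ng/mL, corrected for dilution; n = 30 per group)."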